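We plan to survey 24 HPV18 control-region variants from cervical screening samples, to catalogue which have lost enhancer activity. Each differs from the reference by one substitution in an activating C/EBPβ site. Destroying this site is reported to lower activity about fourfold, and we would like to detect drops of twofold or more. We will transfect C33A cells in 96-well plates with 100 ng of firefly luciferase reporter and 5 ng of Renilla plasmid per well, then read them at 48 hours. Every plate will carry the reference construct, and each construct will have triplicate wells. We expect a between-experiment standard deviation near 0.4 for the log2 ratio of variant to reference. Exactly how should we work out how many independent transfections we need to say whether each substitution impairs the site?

Your unit of replication is the independent transfection, on a separate day. Average the triplicate Renilla-normalised wells, take one log2 ratio to that plate's reference, and test those ratios against zero. Your 0.4 already describes that ratio, so it needs no further allowance for reference noise or division by well number.

A twofold drop is one log2 unit. Testing 24 variants inflates false positives, so use a two-sided threshold of 0.05/24 = 0.0021, for which z is 3.08. For 90% power, z is 1.28, giving n = [(3.08 + 1.28) × 0.4/1]² = 3.0. That is too optimistic when you estimate the variance from few repeats. The usual small-sample correction adds 3.08²/2 = 4.7, and 3.0 + 4.7 = 7.7 rounds up to eight.

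That calculation assumes, however, that losing the site matters in your assay. The fourfold figure may come from other cells or conditions, and nothing you describe establishes it in C33A. If these cells have little active C/EBPβ, even a ruined site could read like the reference, although labs report mixed results on whether such sites matter in C33A. Neither Renilla nor the reference construct would reveal this, and more repeats would only make the misleading result more precise.

I would therefore plan eight transfections, with one precaution: make a site-destroyed construct in the same backbone, test it against the reference first, and then carry it on every plate. It fits, at (24 + 2) × 3 = 78 wells. Proceed if it falls clearly more than twofold; otherwise, move to cells in which it does. Call a variant impaired when its multiplicity-adjusted confidence interval lies below zero, and exclude a twofold loss only when the interval lies above −1.

I am fairly confident that eight will suffice if your standard deviation holds, but unsure that C33A will report on this site until you have that control.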